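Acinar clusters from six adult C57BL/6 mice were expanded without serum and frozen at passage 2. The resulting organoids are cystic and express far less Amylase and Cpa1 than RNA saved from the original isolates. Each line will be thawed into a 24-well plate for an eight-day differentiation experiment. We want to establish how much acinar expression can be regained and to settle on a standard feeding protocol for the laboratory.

The primary contrast will be between stopping dexamethasone and picropodophyllin on day 4 and continuing them to harvest. Although sustained treatment seems reasonable for differentiation agents, these two act as early triggers and later suppress enzyme expression.

All wells will receive EGF-free Advanced DMEM/F12 with B-27, HEPES, GlutaMAX, 1 mM N-acetylcysteine, 1 mM nicotinamide, 4 µM CHIR-99021, 5 µM DAPT, 0.25 µM CP-673451, and 2 µM each of JNK-IN-8, IDE1, DMH1 and tofacitinib. Pulsed wells will also get 10 µM dexamethasone and 0.2 µM picropodophyllin on days 0 and 2, then complete replacements without either on days 4 and 6. Continuous wells will keep both, and control wells will get neither.

We will sample on days 0, 4 and 8. For Amylase and Cpa1, each mouse's final fold advantage is 2^(ΔCt continuous − ΔCt pulsed), where ΔCt is target minus reference Ct. Krt19 and Mki67 will be descriptive only, since both regimens reduce them.

We expect incomplete recovery relative to the original isolates. Four days is not a proven optimum, and refining it would require additional stopping times.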